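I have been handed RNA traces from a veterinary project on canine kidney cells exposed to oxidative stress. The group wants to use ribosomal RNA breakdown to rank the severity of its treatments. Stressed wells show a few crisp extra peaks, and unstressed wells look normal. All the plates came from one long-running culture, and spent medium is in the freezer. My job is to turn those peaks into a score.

My first impulse is to integrate the crisp peaks, but what would I be measuring? With chemotherapy, clean mammalian cells typically give broad smears, and Mycoplasma can convert those into discrete bands. I might build a score that works only in infected cells. Agreement among plates from one culture cannot reassure me, and neither can normal unstressed wells.

So I will start by running Mycoplasma PCR on that saved medium. Evidence for the infection effect is narrow, and I do not know whether it extends to dog cells under oxidative stress. Apoptosis could also explain the peaks. If the PCR is positive, I can find out by repeating the exposures in a verified clean stock and seeing whether the bands give way to a smear.

With clean cells, I will divide all abnormal area, diffuse signal included, by the combined 28S and 18S areas, keeping boundaries fixed and normalizing to matched controls. I will list samples too degraded to score and check regrowth separately, because a low score does not prove survival.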